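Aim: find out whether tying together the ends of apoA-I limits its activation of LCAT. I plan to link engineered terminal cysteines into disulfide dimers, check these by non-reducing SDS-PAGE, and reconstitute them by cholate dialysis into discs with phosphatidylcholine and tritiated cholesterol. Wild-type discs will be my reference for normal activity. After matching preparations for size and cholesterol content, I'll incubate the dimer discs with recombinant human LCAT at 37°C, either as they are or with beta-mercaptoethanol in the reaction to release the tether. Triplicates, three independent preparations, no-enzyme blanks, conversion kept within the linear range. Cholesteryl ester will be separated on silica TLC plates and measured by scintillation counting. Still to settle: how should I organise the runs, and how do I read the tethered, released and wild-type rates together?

Beta-mercaptoethanol reaches every protein in the tube. LCAT has two free cysteines near its active site and two structural disulfides, so modest thiol concentrations can raise its activity, while harsher reduction can lower it. Faster esterification after reduction could therefore occur even if the tether is irrelevant, and no-enzyme blanks won't reveal this.

I need wild-type discs with reductant too. Wild-type apoA-I has no cysteines, so its response measures the effect on the rest of the assay. For each preparation, I'll run all four conditions together, with one LCAT dilution, identical preincubations and matching blanks. I'll confirm tether release on non-reducing gels after quenching with excess N-ethylmaleimide.

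After averaging triplicates, I'll calculate the dimer/wild-type rate ratio within each buffer and compare across the three preparations. A low ratio that rises towards one on reduction means the tether limits activation. If both disc types change by the same factor, release has added nothing. A ratio that stays low despite full reduction points to the cysteine substitutions or a lasting difference in disc assembly.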